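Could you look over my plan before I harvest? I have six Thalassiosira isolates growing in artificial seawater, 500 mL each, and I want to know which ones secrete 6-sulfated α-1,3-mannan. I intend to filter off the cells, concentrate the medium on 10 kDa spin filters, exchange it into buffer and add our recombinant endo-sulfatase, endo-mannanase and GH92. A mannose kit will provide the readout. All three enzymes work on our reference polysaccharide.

That plan could score a real producer as blank. Spin filters retain other polymers too, and active enzymes can fail completely on such concentrates. The evidence is limited and the inhibitor unknown, so include the spike check below.

1. Load about 200 mL of filtrate onto an anion exchanger. Wash with 1.35 M NaCl, elute with 2.5 M and desalt. For these new isolates, first confirm the cutoffs by collecting salt steps and locating mannose after acid hydrolysis.
2. Digest with excess enzymes (0.01–0.1 mg/mL) in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts. Subtract a heat-inactivated control.
3. Add an exo-acting mannose-6-sulfate sulfatase before using your kit. Your three enzymes release mostly mannose-6-sulfate and little free mannose. Alternatively, measure reducing sugars with PAHBAH.
4. Spike reference mannan into each negative eluate and into buffer, then digest both. A smaller gain in the eluate calls for more purification.

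Write "not detected" only for purified samples with a suitable readout and good spike recovery. Any other negative is inconclusive.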